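Placental alkaline phosphatase is meant to tell you where in a mouse a promoter is active. You suppress the animal's own phosphatases with heat and an inhibitor, then measure what remains. In kidney, however, some unknown native enzyme can withstand both, and you credit your promoter with expression it never drove.

Now take cells whose calcium channels are blocked by a pore mutant. The usual entry assay reads flat, yet stimulated cells keep spiking, probably because an undetectable trickle refills their stores. You might decide that spiking needs no channels. Both mistakes come from ruling out a source because we believe we have shut it down.

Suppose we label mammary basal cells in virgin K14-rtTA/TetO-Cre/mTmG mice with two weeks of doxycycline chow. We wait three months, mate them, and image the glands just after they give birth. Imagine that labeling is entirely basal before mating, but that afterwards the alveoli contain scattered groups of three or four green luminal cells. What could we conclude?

Notice that we, too, believe we have shut a source down, and anything it still produces will be assigned elsewhere. Withdrawing doxycycline is our heat treatment. The clean virgin gland is our flat calcium assay, reassuring but obtained under different conditions. And the permanent green mark, like the spiking, needs only a trickle. We would be tempted to declare basal cells bipotent.

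The mechanisms are unrelated, and ours has not been worked out. What is known is that this driver can label luminal cells during pregnancy with no doxycycline at all. So report those little clones as probable leak. To say more, you need never-induced mice with every transgene, just after the same number of pregnancies. Count clones per amount of epithelium in each animal and subtract the control mean. Only an excess can be attributed to the pulse, and without one you have no case for basal origin.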